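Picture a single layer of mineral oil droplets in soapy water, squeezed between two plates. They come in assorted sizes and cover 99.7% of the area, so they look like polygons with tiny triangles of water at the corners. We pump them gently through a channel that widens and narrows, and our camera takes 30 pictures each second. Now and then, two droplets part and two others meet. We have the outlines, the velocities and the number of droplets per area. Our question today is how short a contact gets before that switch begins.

Follow individual contacts and find the moment when slow shortening turns into a rush. Measure the flat part there, along with the width and spacing of the water triangles. Do this for many switches, then change the camera speed and pump speed to see whether your answer holds.

You might expect the flat part to dwindle to nothing. That classical picture puts the triangle centers a distance ℓ = α√((1−φ)/ρ) apart, where φ is area coverage, ρ is droplets per area and α is about two. Yet you should be prepared to see a whole triangle's width of flat contact in one picture and none in the next, even without any stickiness. Gentle pumping does not set a speed limit for each contact.

For a second check, simulate the same size distribution and strain with a quasistatic vertex model, which our very dry packing permits. Adjust α until simulated droplets yield at the same elongation as real ones. You may need roughly twice the classical value. The evidence is narrow and the mechanism unknown, so measure again before applying that number to foams or tissues.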